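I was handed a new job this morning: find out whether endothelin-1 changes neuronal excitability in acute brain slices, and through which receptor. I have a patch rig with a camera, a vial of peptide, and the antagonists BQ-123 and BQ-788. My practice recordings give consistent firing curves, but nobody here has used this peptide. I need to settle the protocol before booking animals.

Ordinarily I would try 10 to 100 nM to allow for poor penetration and keep whichever dose gave nearly the full effect. The flaw is that endothelin-1 is a powerful vasoconstrictor, and vessels in a slice still respond. By 1 nM they can narrow, the recording can deteriorate, probably because the tissue moves, and spikes can disappear. I would be optimizing something that only resembles inhibition. The vessels have to decide my dose.

I'll dilute serially to 100 nM, then add 25, 50 or 100 µL to 50 mL of bath for 50, 100 or 200 pM. Every dose gets a fresh slice. I'll use the camera to capture a large vessel near the cell before and during application, and step down if it narrows or anything shifts. My working dose will be the highest that leaves vessels as they were and holds series resistance within 15% of baseline for 30 minutes. That will probably be 200 pM, and a disappointing effect is no reason to go higher.

For the measurement, I'll give 500 ms steps from 0 to 500 pA and extract firing frequency and threshold current, running vehicle on the same schedule. Enough current should still produce spikes.

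Receptor tests stay at that dose, with 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA. I need each blocker alone too, since ETB blockade can raise firing by itself. In basolateral amygdala I'd expect partial suppression through ETB, but elsewhere both direction and receptor could differ.

Could good controls justify a nanomolar result? No, because vehicle never constricts vessels, and antagonists would protect the vessels along with the neurons. I'd have to repeat at 200 pM or less.

These boundaries rest on little evidence. The gap between 200 pM and 1 nM is unmapped, and cell death at high doses is only a suggestion, so my own vessel images come first.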